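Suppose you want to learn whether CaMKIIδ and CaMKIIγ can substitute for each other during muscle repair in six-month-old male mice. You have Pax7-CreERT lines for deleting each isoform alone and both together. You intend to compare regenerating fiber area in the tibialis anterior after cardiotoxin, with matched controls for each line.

**1. Most people would give tamoxifen, wait and injure once. How could that mislead?**

CaMKII can remain in resting satellite cells three months after dosing. Normal repair in a single knockout might then be mistaken for redundancy, although the dividing cells may thin out the remainder before it matters.

**2. What would a residual band on a blot mean?**

It could come from slowly degraded protein, cells that escaped recombination, or other cell types in the sample. The band alone favors none of these. Check purity, recombination and protein in freshly sorted, uncultured satellite cells from the uninjured and once-regenerated legs of the same knockouts, alongside controls. Correct weak recombination or contamination first.

**3. Which design should these males get?**

Start with their uninjured cells. If the targeted isoforms are gone and you do not need depletion in fibers, injure once. If protein survives efficient recombination and drops only after repair, pilot one injury against two given eight weeks apart, measuring area 14 days after the last.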